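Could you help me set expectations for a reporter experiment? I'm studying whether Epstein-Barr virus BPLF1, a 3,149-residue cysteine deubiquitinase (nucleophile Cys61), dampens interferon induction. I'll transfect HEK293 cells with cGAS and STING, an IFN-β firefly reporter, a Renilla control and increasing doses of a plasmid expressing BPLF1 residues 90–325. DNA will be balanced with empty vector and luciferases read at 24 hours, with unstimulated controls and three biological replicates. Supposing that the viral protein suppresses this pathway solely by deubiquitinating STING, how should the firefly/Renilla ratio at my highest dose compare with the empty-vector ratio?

A dose-response reporter assay for a deubiquitinase relies on the plasmid encoding a working enzyme. With BPLF1, the usual materials are the full-length protein or an N-terminal fragment of roughly the first 325 residues. Such fragments work because they retain the folded catalytic domain and its cysteine, histidine and aspartate triad.

Residues 90–325 do not meet that requirement. The nucleophile, Cys61, lies within the deleted first 89 residues. Without it, the protein cannot attack the bond joining ubiquitin to STING, and losing part of the domain may also impair folding. Higher expression cannot restore the missing chemistry.

An overexpressed fragment could still lower the signal artificially, by binding pathway components or stressing cells. However, binding-based inhibition falls outside the stated assumption that suppression occurs solely through deubiquitination. General expression effects should largely cancel through balanced DNA and Renilla normalisation, and would have to affect the two reporters quite unequally to produce a substantial drop.

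The firefly/Renilla ratio at the highest dose should therefore be about the same as with cGAS, STING and empty vector, with both well above unstimulated controls and no dose-dependent suppression. That result would say nothing against intact BPLF1 inhibiting the pathway. To test the hypothesis, use residues 1–325 alongside a matched C61A inactive control, confirming comparable expression by immunoblot. Only the construct retaining Cys61 should lower the ratio.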